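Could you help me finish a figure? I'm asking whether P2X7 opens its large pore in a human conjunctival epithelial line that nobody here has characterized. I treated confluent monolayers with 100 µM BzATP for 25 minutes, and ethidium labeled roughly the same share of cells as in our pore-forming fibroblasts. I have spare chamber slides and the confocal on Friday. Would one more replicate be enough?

Spend Friday adding TO-PRO-3. Cells with restricted permeability can match your fibroblasts on ethidium yet shut out this larger dye, and another replicate wouldn't reveal that.

Give each dye its own wells of both cell types, with vehicle, BzATP, and BzATP plus a selective antagonist. Capture frames every few seconds throughout your 25 minutes. Score attached cells for uptake and onset, because late starters can catch up.

If both dyes enter and the antagonist inhibits them, your claim is supported. If TO-PRO-3 enters only fibroblasts, write "ethidium permeability without detectable large-pore formation under these conditions."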